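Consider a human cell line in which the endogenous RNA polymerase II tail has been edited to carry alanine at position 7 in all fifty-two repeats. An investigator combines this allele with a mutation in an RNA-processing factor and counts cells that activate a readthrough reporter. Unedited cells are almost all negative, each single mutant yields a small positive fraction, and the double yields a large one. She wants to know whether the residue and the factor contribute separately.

Most investigators would first compare the double mutant with the independent expectation, a + b − ab, where a and b are the single-mutant fractions. Here that is correct. The comparison can mislead when substitutions sit on a shortened array, because lost repeats form an additional mutation capable of turning epistasis into synergy. Fifty-two, however, is the native human number. She should therefore make the comparison across biological replicates and report a clear excess as synergy. This favors separate contributions, although partial defects within one pathway can also synergize.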